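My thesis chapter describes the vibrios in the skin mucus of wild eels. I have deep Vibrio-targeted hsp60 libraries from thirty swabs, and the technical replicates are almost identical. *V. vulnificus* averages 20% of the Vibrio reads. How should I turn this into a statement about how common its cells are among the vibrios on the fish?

Most people equate read share with cell share, but that probably exaggerates *V. vulnificus*, here around twofold. It and *V. cholerae* tend to be overrepresented, perhaps because each chromosome carries hsp60 and primers bind species unequally. Replicates repeat this bias.

Call your 20% a likely overestimate. That expectation is only lightly tested, so measure the bias before adjusting anything. Put equal counted cell numbers of your main species through your entire protocol, divide each eel read share by that species' read-to-cell share ratio, and renormalize. Confirm the correction on unequal mixtures.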